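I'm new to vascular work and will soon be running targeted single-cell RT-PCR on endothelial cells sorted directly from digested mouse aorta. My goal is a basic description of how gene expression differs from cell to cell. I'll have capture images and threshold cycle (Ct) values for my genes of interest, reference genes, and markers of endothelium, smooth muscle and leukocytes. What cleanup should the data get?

Most of it is routine: with intron-spanning assays, keep imaged single cells expressing Gapdh and Hprt, and discard those with leukocyte Ptprc. The exception is the smooth muscle marker Myh11. Your assay picks up a little of it throughout fresh mouse aortic endothelium, from a source yet to be pinned down. Rejecting every positive cell, which is right for mouse lung, brain or skeletal muscle endothelium, would erase your dataset.

So run smooth muscle from the same digest, and chart its Myh11 beside that of your Cdh5-positive cells. Candidates in the muscle range are ambiguous. If there is a clean gap, filter on amount. As a first guess, add the two median Ct values and halve the sum, using that number only if it falls in the gap. Keep candidates with later or absent Myh11 amplification, and drop those expressing both lineages strongly. Nudge the number one or two cycles and report conclusions that change.

Then check for endothelial Gpr116 and Eltd1, with little or none of the further muscle genes your reference expresses, such as Lgr6 and Mrgprf in healthy aorta. Set aside a population that fails, and describe one that passes as endothelium.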